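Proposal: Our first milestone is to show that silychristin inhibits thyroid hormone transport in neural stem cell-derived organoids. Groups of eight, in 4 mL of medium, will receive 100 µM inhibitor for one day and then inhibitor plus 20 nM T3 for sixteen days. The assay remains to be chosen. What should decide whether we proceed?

Review: This milestone concerns the first link in a long chain. Later links have other inputs, so interrupting the first doesn't guarantee a weaker output at the end. In these organoids, T3-responsive transcripts can actually climb under sustained silychristin, just as they do under deiodinase inhibition. The reason is unknown, but a milestone based on suppression could halt a project that was working.

Let the decision rest on hormone removed from the medium, whether or not expression falls. Include vehicle, T3 alone, T3 without organoids, and T3 with 30 µM iopanoic acid. Sample for LC-MS/MS 48 hours after the last full change. Expect silychristin to roughly halve depletion from about 80%, but set your cutoff from pilot batches and exclude tissue loss. Then express 3,3′-T2 as a share of itself plus 3′-T1. Check in your pilots that it stays near the T3-only value with silychristin and rises steeply with iopanoic acid, which would help to separate the mechanisms.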